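# Voxel size shifts the balance in susceptibility source separation

Voxel size can shift the paramagnetic (PCS) and diamagnetic (DCS) susceptibility components estimated from MRI. In fixed amyloid-model mouse cortex at 9.4 T, downsampling from 30 to 90 µm and rerunning the DECOMPOSE-QSM pipeline raises regional mean PCS while lowering |DCS|. The diamagnetic fraction, |DCS|/(|DCS|+PCS), falls.

Larger voxels tend to underestimate net susceptibility magnitude, and you might expect both components to shrink too. On that assumption, you could read the higher PCS as more iron when the tissue is identical.

## Why it happens

One possible explanation is that larger voxels dilute small, mainly diamagnetic plaques and undersample their fields. Another is that the processing responds to voxel size, lower noise or truncation ringing even without plaques.

## What to do and how to check

Compare groups at the same voxel size with the same pipeline. This removes the mismatch, though it leaves any bias that varies with plaque size or load. To measure the shift in your own data:

1. Crop the k-space of your finest scan to give two and three times the voxel width at a fixed field of view, such as 60 and 90 µm from 30 µm.
2. Rerun phase unwrapping, background removal, inversion and decomposition at each size. Averaging finished maps skips these stages.
3. Compare mean PCS and |DCS| in identical anatomical regions, excluding prominent vessels and artifacts. Rising PCS with falling |DCS| shows the effect and gives its size relative to your finest scan. Stable values mean that it matters little over that range.
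4. If the shift appears, repeat in plaque-free cortex. A much smaller shift points to plaques, while a similar one points to processing or other tissue structure.

## How far it reaches

The shift occurs in both 5xFAD and AppSAA cortex. Check first before extending it to scans acquired directly at coarse resolution, other separation algorithms or field strengths, white matter, iron-dominated plaques, living tissue or human imaging.

## When the usual approach is right

Scans that already share voxel size and pipeline need no cross-resolution adjustment, although PCS is still not specific to iron.

## The decision

If the group with higher PCS also has larger voxels, match the resolution and reprocess before interpreting the difference as biological.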